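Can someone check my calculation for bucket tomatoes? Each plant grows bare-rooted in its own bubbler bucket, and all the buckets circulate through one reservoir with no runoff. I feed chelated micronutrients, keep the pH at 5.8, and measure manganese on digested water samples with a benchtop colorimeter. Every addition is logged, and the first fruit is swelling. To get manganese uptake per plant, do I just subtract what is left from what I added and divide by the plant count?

That gives you the most they could have absorbed. Your colorimeter shows that manganese left the water, but cannot show where it went. Sometimes the crop contains all of it, and sometimes less than half, even with chelated feed, your pH and other nutrients adding up properly. The cause has not been established.

To get actual uptake, sacrifice a few whole plants. Divide them into young leaves, older leaves, stems, fruit and roots, including any saved prunings. Dry and weigh each portion and have a lab measure its manganese. Multiply kilograms of dry matter by mg/kg for each, then add the products for each plant. Subtract the transplant's starting content if it was appreciable.

Compare that with your depletion per plant, and list any difference as unaccounted for. Don't write it off as root storage, because roots can be low in manganese even when plenty is missing.

If you cannot test tissue, report "uptake was at most X mg per plant." Avoid halving it as a correction, since the gap varies between setups and may widen at fruiting.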